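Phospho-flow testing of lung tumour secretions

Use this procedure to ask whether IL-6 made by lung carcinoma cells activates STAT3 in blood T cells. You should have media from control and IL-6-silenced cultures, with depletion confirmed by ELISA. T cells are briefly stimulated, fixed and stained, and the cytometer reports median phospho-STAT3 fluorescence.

People usually stimulate with neat medium, but residual IL-6 and other cytokines may saturate STAT3 and disguise a successful knockdown.

1. Titrate control medium from neat to 1:100, or further if needed, to locate where staining declines.
2. Adopt a dilution slightly below maximal staining and well above background, because ligand loss is detectable there. Keep already submaximal medium neat.
3. Use that same serum-free dilution for both media in every replicate, so the comparison is fair.
4. Report it with any neat result, because the conclusion depends on dose.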